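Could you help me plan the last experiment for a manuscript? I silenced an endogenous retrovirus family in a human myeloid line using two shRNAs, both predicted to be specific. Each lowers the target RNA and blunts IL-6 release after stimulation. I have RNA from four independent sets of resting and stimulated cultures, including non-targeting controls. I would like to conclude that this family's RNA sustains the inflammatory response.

Spend that RNA on about five other retroviral families your cells express, including some with no resemblance to either hairpin. They can fall too, possibly through reduced NF-κB or interferon signaling, which both hairpins would cause. Evidence for this is limited, so check your own samples.

Use primers that exclude the target, and include no-reverse-transcriptase controls. For each hairpin and condition, calculate 2^(−ΔΔCt) against reference genes and the non-targeting line. If others decline, attribute the IL-6 change to reduced expression of several families. Claim specificity only where confidence intervals exclude a meaningful decline.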